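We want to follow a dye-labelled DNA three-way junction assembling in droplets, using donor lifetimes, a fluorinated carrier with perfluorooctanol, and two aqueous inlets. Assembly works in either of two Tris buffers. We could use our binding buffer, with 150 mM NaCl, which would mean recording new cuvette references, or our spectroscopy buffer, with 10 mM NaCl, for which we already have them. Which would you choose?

Either choice assumes that a signature recorded in bulk will survive a large increase in surface per unit volume. That assumption can fail when molecules interact with the new boundary, and two solutions that work equally well in bulk need not be equally good at preventing this.

For you, the boundary is the oil and the signatures are the reference decays. A fluorescein/dabcyl DNA hairpin in perfluorodecalin/perfluorooctanol droplets has a distorted decay at low salt, despite showing no salt dependence in a cuvette. The interface is probably involved, but the mechanism is unsettled. I can only suspect that your junction does likewise, and can't predict the direction. If it does, fitting with your existing references could give wrong assembled fractions or suggest an intermediate that isn't there.

I would take the 150 mM buffer, because raising the salt to that level restores the hairpin's decay. The evidence comes from one construct, so treat it as a starting point. Use the buffer in both inlets, then compare droplet and cuvette decays for the unassembled labelled strand and the finished junction. Each should agree across formats and stay constant along the channel. If not, titrate salt upward in both formats before collecting any kinetics.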